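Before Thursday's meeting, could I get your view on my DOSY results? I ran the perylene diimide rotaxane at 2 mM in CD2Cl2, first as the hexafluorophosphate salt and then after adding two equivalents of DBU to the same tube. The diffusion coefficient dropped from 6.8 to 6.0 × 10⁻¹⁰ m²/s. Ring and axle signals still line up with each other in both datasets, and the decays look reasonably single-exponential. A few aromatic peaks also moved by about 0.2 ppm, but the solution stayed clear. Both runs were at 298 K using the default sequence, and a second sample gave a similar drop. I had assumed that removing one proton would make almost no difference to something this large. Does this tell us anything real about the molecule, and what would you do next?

It may be real, and my best bet is modest aggregation of the perylene diimide once deprotonation reduces the charge repulsion. Your 12% drop corresponds to a 13% larger hydrodynamic radius, or about 45% more apparent volume. That is a lot for shuttling alone, but fits partial dimerisation, and fast exchange would keep the decays single-exponential. Small stacks also leave a solution clear. Upfield perylene shifts would support this, although ring movement can shift aromatic peaks too.

First rule out the measurement, because CD2Cl2 convects readily at 298 K and can do so reproducibly. Compare the residual solvent's diffusion coefficient in your existing datasets. If it also fell by about 12%, suspect the conditions, though 4 mM DBU should barely change viscosity. Convection affects slow species proportionally more, so even a small solvent change matters. Repeat with a convection-compensated double stimulated echo sequence, ideally in a 3 mm tube, with spinning off and ten minutes of equilibration. Add tetrakis(trimethylsilyl)silane as a reference, and check that diffusion delays of 50 and 150 ms agree.

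The deciding experiment is then dilution of both states, at about 2, 0.5 and 0.2 mM. If the referenced coefficients converge and the perylene peaks move downfield, you have aggregation. Absorption spectra over the same range, using a 0.1 mm cell at the top end, give an independent check, since stacking weakens the longest-wavelength vibronic band relative to its neighbour.

A gap that survives dilution points towards a change in shape or ion association. Deprotonating with a resin-bound base tests whether protonated DBU is involved, while ROESY can reveal a folded form opening up. Either way, reacidify one sample to see whether the original value returns.

For Thursday, prioritise the compensated repeat and one dilution. You can already say that ring and axle diffuse together in both states, as expected for an intact rotaxane, and that base reproducibly lowers the apparent diffusion coefficient, with aggregation as the working explanation.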